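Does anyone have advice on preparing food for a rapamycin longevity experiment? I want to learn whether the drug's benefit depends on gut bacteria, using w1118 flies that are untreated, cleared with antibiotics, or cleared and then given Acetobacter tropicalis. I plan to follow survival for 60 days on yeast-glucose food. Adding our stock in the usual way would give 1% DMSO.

Start from 0.25% DMSO in all three groups, which takes 1.25 mL of 400× stock per 500 mL of food. A solvent level that suits ordinary flies can fail in others: young germ-free Oregon-R adults die on sucrose solution with 2.5% DMSO, which their conventional counterparts tolerate. That hasn't been established for antibiotic-cleared w1118, solid food or 1%, but unequal solvent deaths could distort the very benefit you want to compare.

Before adding rapamycin, keep each group on your food at 0%, 0.25% and 1%, three vials each, for the whole 60 days. Include the recolonized flies. Germ-free-reared flies heavily inoculated with A. tropicalis fare worse over a month on 0.25% DMSO food than flies left germ-free, although the solvent's part in that is uncertain.

Check that solvent-free survival is normal for their age, then pick one concentration that matches it in every group. Your 1% qualifies if it passes. Repeat both controls in the main experiment, and calculate each group's benefit from its own vehicle curve.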